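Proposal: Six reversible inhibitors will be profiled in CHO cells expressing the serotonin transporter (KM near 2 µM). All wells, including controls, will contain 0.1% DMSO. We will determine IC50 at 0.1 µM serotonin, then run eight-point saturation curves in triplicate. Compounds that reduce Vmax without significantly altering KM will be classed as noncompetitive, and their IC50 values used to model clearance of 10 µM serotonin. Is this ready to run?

Review: A solvent effect could masquerade as lost capacity, but the matched DMSO takes care of that. The weak point is that potency is measured on a mostly idle protein and applied to one working near full speed. Turnover changes which conformations are common, and an inhibitor grows stronger as its favourite becomes more abundant.

At 10 µM serotonin, transporters collect in the inward-facing state, awaiting the slow potassium-bound return. A compound with some preference for that state can pass your KM test, since its small KM decrease is easily lost in the scatter of inhibited uptake. Its IC50 might nevertheless fall about threefold, and the model would then predict faster clearance than really occurs.

Please revise before starting, because reduced Vmax with no detectable KM change does not show that IC50 is constant. For each compound, obtain complete inhibition curves in parallel at 0.1, 2 and 10 µM serotonin, keeping uptake linear and preincubation identical across assays. Report the low-to-high substrate IC50 ratio with its confidence interval. The benchmarks are about 0.2 for competitive, 1 for pure noncompetitive and 20 for uncompetitive inhibition, with intermediate values suggesting mixed binding. Classify on that basis, and give the model the IC50 measured at 10 µM.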